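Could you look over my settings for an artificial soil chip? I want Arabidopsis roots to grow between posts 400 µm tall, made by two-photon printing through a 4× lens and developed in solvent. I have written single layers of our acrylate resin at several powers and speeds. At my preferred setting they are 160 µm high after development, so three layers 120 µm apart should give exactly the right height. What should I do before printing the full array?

Establish the spacing on developed stacks first, because the usable step could be nearer 25 µm than 120 µm. Probably only the middle of each layer cures firmly, so posts joined at their soft edges can shrink, bend or vanish in the developer.

1. Keep to powers and speeds at which your single layers survived.
2. Print 100 × 100 × 400 µm blocks at spacings of 10 to 120 µm, in 10 µm increments, at a few of those exposures. Use the chip's line spacing and glass treatment.
3. Develop them as you will the chip, image them sideways, and plot measured height over design height against spacing.
4. Where blocks are stunted or lost, tighten the spacing. More power can add height without making them sound, and slowing down is unlikely to help. Intact but overly tall blocks suggest overcuring.
5. Adopt the widest spacing that consistently gives intact blocks near 400 µm, then scan faster to recover time.

The roughly fivefold reduction rests on one resin and objective, so let your blocks decide. Finally, compare the actual posts before and after development.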